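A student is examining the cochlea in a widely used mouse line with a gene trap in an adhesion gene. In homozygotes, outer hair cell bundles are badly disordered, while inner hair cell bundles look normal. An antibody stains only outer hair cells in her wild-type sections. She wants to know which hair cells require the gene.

**1. What is the usual reading, and why is it unsafe?**

The severe defect is taken as proof of complete loss, making the gene look dispensable in inner cells. But traps usually retain the coding exons, and splicing around the cassette may supply enough protein to spare a whole cell type.

**2. Which experiment tests the requirement?**

Cross males with an essential early exon floxed to Sox2-Cre females. Backcross to remove Cre, intercross deletion carriers, and confirm protein loss by western blot. Score both cell types in nulls, trap homozygotes, heterozygotes and wild types, matching age and background. Inner cell defects in the null would reveal a shared requirement. Evidence for such sparing is limited and indirect, and some traps prove equivalent to deletions.

**3. Doesn't the staining settle it?**

No, because an antibody can miss scarce protein, and a section can miss its location or timing. She should image whole cells across development using a tagged allele. Meanwhile, she can report only that this allele produced no detectable inner cell defect.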